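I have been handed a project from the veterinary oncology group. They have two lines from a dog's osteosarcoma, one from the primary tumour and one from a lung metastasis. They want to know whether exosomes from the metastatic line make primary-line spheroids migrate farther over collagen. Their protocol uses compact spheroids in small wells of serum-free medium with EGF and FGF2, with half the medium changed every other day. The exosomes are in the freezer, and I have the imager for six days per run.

What catches my eye is that these recipients sit in their own conditioned medium, topped up with two potent growth factors. They may already have all the stimulation they can use. If I merely add exosomes and see nothing, I will not know whether the preparation is inactive or redundant. My first experiment therefore has to turn down their secretion and test whether donor vesicles make up the loss.

I need a usable GW4869 dose before anything else. I will titrate around 10–20 µM, follow viability for six days, and count released vesicles per cell. Partial suppression is all I expect. The approach rests on a little work in human glioma cultures, so I cannot assume it transfers to dog cells. If every effective dose is toxic, the design will tell me nothing.

My plate needs four groups at the same DMSO concentration. A gets liposomes, B gets donor exosomes, C gets GW4869 and liposomes, and D gets GW4869 and donor exosomes. After checking that the frozen stock came from untreated cells, I will dose at 10 µg/mL protein on plating and every 48 hours, replenishing inhibitor with each feed. Daily areas will be divided by the area at time zero.

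The number I care about most is D − C, the rescue. B − A tells me about plain addition, and A − C tells me whether the drug slowed migration. If it clearly did, I can report (D − C)/(A − C) as the share restored. Across independent runs, I will test (D − C) − (B − A) for unmasking.

What else could fool me? Growth could enlarge the area, and medium components could contaminate the isolate, so I will measure proliferation and include a cell-free mock preparation. I will try lower growth factors too. Slowing without rescue could reflect altered ceramide metabolism, which I would investigate with RAB27A knockdown.

Finally, the vets will want to credit the metastasis specifically. That requires comparing equal amounts of the primary line's own exosomes under inhibition. Rescue alone lets me say only that donor exosomes support migration when the home supply is low.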